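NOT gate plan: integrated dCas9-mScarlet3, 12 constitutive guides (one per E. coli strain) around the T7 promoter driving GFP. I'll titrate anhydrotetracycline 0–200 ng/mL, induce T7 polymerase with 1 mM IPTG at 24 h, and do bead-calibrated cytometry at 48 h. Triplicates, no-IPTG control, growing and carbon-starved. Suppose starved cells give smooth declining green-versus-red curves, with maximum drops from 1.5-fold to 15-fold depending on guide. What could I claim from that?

I'll start with the input. Anhydrotetracycline induces dCas9-mScarlet3, which loads a guide and binds the target or stays elsewhere in the cell. Red reports total matured fusion, so I can treat it as a proxy for repressor abundance, though not for promoter occupancy.

Next comes GFP. Starved cells barely dilute protein, so old GFP could mask repression. Here, though, dCas9 gets a 24-hour head start before T7 polymerase is induced, and the no-IPTG control shows how much GFP comes from leakage. Leakage and autofluorescence would mostly compress the drops.

Could making dCas9 simply take ribosomes and energy away from GFP? That is plausible in starvation, and the no-IPTG control wouldn't reveal it. But all twelve strains make the same fusion, so at matched red they should bear about the same burden. If the weakest guide does nothing, burden accounts for about 1.5-fold, leaving roughly tenfold of guide-dependent repression in the best strain. It could explain the bottom of my range, but hardly the top.

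Finally, the cytometer counts matured GFP per cell. Red spilling into green would flatten the decline, so it wouldn't create my result.

I could claim a graded, guide-dependent NOT response in carbon-starved cells, reaching about 15-fold, with the stronger guides giving targeted repression. I'd add a non-targeting guide before calling the 1.5-fold cases specific. The curves describe GFP accumulated over 24 hours after preloading the repressor, so I wouldn't extend the claim to switching speed or reversibility.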